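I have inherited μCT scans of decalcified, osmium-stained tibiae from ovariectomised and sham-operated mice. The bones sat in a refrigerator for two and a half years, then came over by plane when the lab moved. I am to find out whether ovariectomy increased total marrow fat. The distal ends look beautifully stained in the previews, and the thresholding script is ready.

Those distal ends cannot reassure me. The proximal wall can split and spill marrow, lowering proximal and total fat enough to bury an effect while sparing distal fat. Storage and flight are only suspects, so I need to look. Before running anything, I will hide the group labels, brighten the cortex and search all cross-sections for breaches with missing marrow. Then I will compare ruptured and intact bones, region by region, within each surgical group. Only intact bones will enter my proximal and total results. Percentages would not rescue the others, because the emptied cavity stays in the denominator.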